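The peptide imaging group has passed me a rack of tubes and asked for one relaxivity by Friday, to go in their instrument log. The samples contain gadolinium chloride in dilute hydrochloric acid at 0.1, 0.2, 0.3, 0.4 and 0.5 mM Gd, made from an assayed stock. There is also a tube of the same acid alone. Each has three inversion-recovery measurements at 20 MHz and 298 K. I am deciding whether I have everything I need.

A plot of 1/T1 against concentration has one meaningful slope when each Gd ion contributes equally at every concentration. That can fail for peptide-bearing chelates, which may gather into slowly tumbling assemblies as they become more concentrated. For one of those, I would want about two decades of concentration and a separate r1 for every sample.

These tubes, though, hold a simple gadolinium salt in acid. There is no peptide to bring the ions together, and the acid prevents hydroxide from forming. The hydrated ions tumble independently throughout this range. The ordinary straight line is the right analysis, and the existing series is enough.

First, I will check the tube concentrations against the stock assay and dilution record, since any percentage error in the stock carries straight into the answer. I will also confirm that the tubes had time to reach 298 K.

Second, I will look over the recovery curves and make sure the delay between scans was at least five times T1, particularly for the slowly relaxing blank.

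Third, I will convert each T1 in seconds to a rate and average the three rates for each tube. Repeated readings of one tube do not count as independent preparations.

Fourth, I will fit 1/T1 = b + r1 × c to the six means, with c in mM Gd and the acid blank at zero. I will leave the intercept free and check that it agrees with the measured blank.

Fifth, I will inspect the residuals as I would for any calibration, and remake a tube if there is evidence of a pipetting mistake.

Finally, I will log the slope in mM⁻¹ s⁻¹ with its standard error, along with the solvent, concentration range, frequency and temperature. The entry will identify it as the relaxivity of the hydrated Gd ion. I can do this today with the data I have.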